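A hurried observer might decide that a schistosome larva's nerves lack tubulin. After protease treatment to admit antibodies, they often stay dark while the excretory cilia shine. Probably the enzyme has destroyed the sites recognised in nerves. One structure's survival tells you little about another's.

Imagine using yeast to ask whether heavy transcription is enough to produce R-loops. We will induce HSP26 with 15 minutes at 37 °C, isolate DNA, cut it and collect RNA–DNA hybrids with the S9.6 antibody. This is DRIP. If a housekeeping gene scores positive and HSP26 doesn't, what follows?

Notice that we are trusting one target to vouch for another through a harsh preparation, although the less robust will fail first. DNA isolation stands where the protease stood, the housekeeping gene is our cilia, and HSP26 may be our invisible nerve. We could wrongly claim transcription without hybrids.

Very little follows, then. DRIP can miss hybrids at a rapidly activated gene, probably because they disintegrate during extraction, though direct evidence is limited to one locus. The microscopist can drop the protease, whereas we must still extract, so we capture first. For R-ChIP, treat cultures expressing tagged RNase H1, a hybrid-binding enzyme, with 1% formaldehyde for 10 minutes before harvest. Pull down the tag, and judge HSP26 against uninduced cells, an intergenic site and induced empty-vector cells.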